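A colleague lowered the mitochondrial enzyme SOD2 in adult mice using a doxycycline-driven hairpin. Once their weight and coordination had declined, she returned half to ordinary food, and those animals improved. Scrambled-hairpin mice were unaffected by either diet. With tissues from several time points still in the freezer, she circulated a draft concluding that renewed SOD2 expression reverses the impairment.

**Review:** The syndrome is reversible, but the reason remains open. Ordinary food also ended doxycycline's interference with mitochondrial translation. SOD2-depleted animals might be especially vulnerable to that, so unaffected controls and a genotype × withdrawal interaction fit either explanation.

Reports of such vulnerability conflict. Blot the frozen tissues to see whether improvement preceded SOD2's return.

To support the claim, randomize newly impaired mice to hairpin-resistant SOD2 vector, tuned to near-normal levels, or empty vector, with doxycycline unchanged. Base the conclusion on that contrast, and retain ordinary food as a comparator.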